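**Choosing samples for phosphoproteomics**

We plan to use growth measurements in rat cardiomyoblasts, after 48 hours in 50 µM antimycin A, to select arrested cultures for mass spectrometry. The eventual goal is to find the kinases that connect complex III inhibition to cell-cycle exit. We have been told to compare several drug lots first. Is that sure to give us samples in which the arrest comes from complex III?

No. The comparison exposes differences among the lots tested, whatever their cause, but it does not identify the target responsible. You still need it. In H9c2 cardiomyoblasts, some lots arrest growth at this dose while others largely do not, and arresting material induces much more ATF4, CHOP and HO-1. A signalling map built on one vial could therefore be wrongly credited to complex III.

**Action:** Treat parallel cultures with three lots from different suppliers and a DMSO control, all in one serum batch. Count nuclei and measure BrdU incorporation at 24 and 48 hours, reporting every lot separately. Freeze matching pellets without pooling them.

Where lots disagree, the first thing to try is titrating each against oxygen consumption and testing myxothiazol, an unrelated complex III inhibitor. Where all arrest, try another serum batch and inhibitor. If complex III is responsible, expect arrest to follow respiratory inhibition and to appear with myxothiazol too. Submit the pellets as a complex III experiment once you see that pattern, keeping each lot as its own sample group.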